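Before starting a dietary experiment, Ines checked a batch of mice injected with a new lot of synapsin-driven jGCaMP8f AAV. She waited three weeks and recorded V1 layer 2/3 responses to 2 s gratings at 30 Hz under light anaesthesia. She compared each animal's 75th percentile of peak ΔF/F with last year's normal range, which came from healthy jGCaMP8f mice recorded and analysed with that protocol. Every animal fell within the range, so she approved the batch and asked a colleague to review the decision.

The comparison is sound. A norm needs converting when the indicator changes: with gratings imaged at 30 Hz, jGCaMP8f gives only about 0.4 times the peak of jGCaMP7f, despite its larger single-spike response. Frames can miss its brief peaks, and it probably builds up less during spike trains. Here, however, last year's mice also expressed jGCaMP8f, with the same stimulus and frame rate, so those effects are already contained in the range. Ines should apply the limits unchanged, record the batch as normal and begin the dietary experiment.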